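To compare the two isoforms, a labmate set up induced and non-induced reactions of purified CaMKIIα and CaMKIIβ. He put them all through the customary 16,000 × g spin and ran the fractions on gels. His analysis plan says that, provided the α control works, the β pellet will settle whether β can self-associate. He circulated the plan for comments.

Clusters of β sediment more slowly than clusters of α, so this spin leaves most of them behind however well α performs. Smaller size or lower density is the likely reason, though that is only inferred from pelleting. He should remove old aggregates from the stock (100,000 × g, 45 min, 4 °C), prepare fresh reactions, and ultracentrifuge them (100,000 × g, 30 min, 4 °C). He can then compare induced and non-induced values of pellet/(pellet + supernatant) at each force. Controls account for pelleted free kinase, whereas no calculation restores uncollected clusters.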